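When you add a reagent and little happens, how do you know it arrived?

People who map chromosome contacts begin by cutting DNA inside fixed tissue. Thick slices are easier to handle, but the enzyme MboI digests them poorly, possibly because it diffuses badly through crosslinked material. Slice at about 10 μm and it works.

People who study nematodes try to prevent developmental arrest by feeding a missing fatty acid. The free acid can fail where the same dose of its methyl ester helps, possibly because the ester slips through membranes more readily. In each field, what looks like a refusal to respond may be a failed delivery.

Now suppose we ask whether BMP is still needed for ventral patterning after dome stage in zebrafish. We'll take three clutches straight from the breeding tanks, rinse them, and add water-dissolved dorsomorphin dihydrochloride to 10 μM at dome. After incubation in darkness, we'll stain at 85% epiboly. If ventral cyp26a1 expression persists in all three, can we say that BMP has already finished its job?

Notice that we control only the outside concentration. An intervening layer can blunt the response, and will do so in every replicate. Our inhibitor stands where the enzyme and fatty acid stood, and the chorion, still around each embryo, stands for the tissue and membranes. We might declare BMP dispensable without ever having properly inhibited it.

So we can't draw that conclusion. One laboratory reports that this salt dorsalizes much more weakly with chorions on, probably because they limit access. The worms might suggest changing chemical form, and the free base in DMSO is often used on intact eggs, but that would need its own comparison.

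With our salt, dechorionate first. At about three hours, give everything, controls included, 0.5 mg/mL pronase until the first chorions crumple. Wash three times, keep the embryos submerged on agarose, and dose at dome. Then look for moderate dorsalization, with ventral cyp26a1 gone and the strong dorsal aldh1a2 domain spreading ventrally.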